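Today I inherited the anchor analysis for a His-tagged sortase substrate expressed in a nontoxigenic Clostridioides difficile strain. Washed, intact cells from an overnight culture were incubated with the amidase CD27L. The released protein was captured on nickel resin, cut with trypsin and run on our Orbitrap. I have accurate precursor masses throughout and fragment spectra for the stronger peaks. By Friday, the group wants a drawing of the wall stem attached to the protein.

My instinct is to start each stem at L-Ala, but CD27L is only a presumed amidase, and intact cells contain other hydrolases. Anchors prepared this way can start at D-Glu, making amidase-based predictions 71.037 Da too heavy per stem. Worse, a trimmed tetrapeptide has exactly the formula of an untrimmed tripeptide, so I could match perfectly and draw the wrong thing.

1. I will list stems with and without position 1. Normally, the four positions hold L-Ala, D-Glu, meso-diaminopimelate (mDAP) and D-Ala, occasionally with Gly fourth. Dimers may have either or both stems trimmed.

2. I will end the peptide at the sorting-motif threonine, adding 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per mDAP and 57.0215 per Gly. My leading candidate is positions 2–4 ending in Ala (+372.164 Da). Next come positions 2–3 (+301.127), the Gly-ended form (+358.149) and a dimer of the first two (+673.292).

3. Fragments must settle the order. Losing Glu (129.043 Da) while retaining Ala, with y ions shifted by 243.122 Da, places Glu first. Losing 89.048 Da places Ala at a C terminus. An untrimmed tripeptide should lose 71.037 and 200.080 Da instead. I need several concordant ions that the protein's residues cannot explain.

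4. For the attachment residue, I will seek threonine-containing y ions bearing only mDAP (+172.085 Da). If the dimer loses its sole alanine from a C terminus, that supports a 3→3 cross-link.

5. I will compare related species, even coeluting ones. Alanine-free stems corroborate trimming, while an easily shed extra 18 Da may be adducted water.

Any +372.164 Da peak lacking fragments gets drawn with D-Glu first and D-Ala last, marked provisional. Stereochemistry is inferred from known wall chemistry. The precedent for trimming is narrow, and I cannot say whether CD27L or a cellular enzyme causes it. Digesting purified, enzyme-free walls would test that.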